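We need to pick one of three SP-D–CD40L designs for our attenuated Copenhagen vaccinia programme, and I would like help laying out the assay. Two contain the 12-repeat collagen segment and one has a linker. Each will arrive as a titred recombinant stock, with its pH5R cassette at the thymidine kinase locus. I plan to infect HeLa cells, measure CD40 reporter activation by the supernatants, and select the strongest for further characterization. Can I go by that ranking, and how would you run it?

You can go by that ranking, because your candidates will already be recombinant viruses. The misleading case is a screen in which plasmids are transfected into cells infected with one shared virus. There, SP-D–CD40L designs with the 12-repeat segment G79–P114 come first, only to yield less protein and lose to the collagen-free linker design once built into Copenhagen vaccinia and tested in HeLa cells. Your assay measures the finished vectors, so any differences in production, growth or spread in these cultures are already counted.

I would run it as an ordinary side-by-side comparison.

1. Seed HeLa cells from one suspension at the same density and in the same medium volume. Allow replicate wells for each candidate, an empty-vector control and uninfected cells.
2. Count a spare well and infect at a multiplicity of infection of 0.1. The stock volume needed is 0.1 times the cell number, divided by the titre in infectious units per unit volume.
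3. Collect all supernatants at 48 hours. Clarify and handle them identically, following your usual procedure for vector-containing samples.
4. Put serial dilutions on the CD40 reporter cells, with a known active CD40L as a positive control. Compare the curves where the response is not saturated, using the empty-vector medium to establish background.
5. Immunoblot equal volumes for secreted CD40L. Use the bands to understand the differences, but rank by activity per volume of supernatant, since the amount made is part of each vector's performance.
6. Repeat with a fresh seeding to confirm the order.

Expect the linker virus to give the most active supernatant and more secreted protein than the collagen viruses. You do not need a plasmid screen, further constructs or an explanation of the difference to make this choice. Go ahead as planned, and take the recombinant with the highest reproducible activity into characterization.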